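When is one really one? I have been reading about hyperexcitable fly synapses, where each small spontaneous voltage blip is taken as the effect of one packet of transmitter. Several packets probably leave together, so the supposed unit is too big, and dividing a full response by it gives too few packets.

Root-nodule bacteria set a similar trap. Two organisms can found one tidy colony, probably as a clump, and pass through repeated streaking as one variable strain. In both cases a group's properties get assigned to an individual.

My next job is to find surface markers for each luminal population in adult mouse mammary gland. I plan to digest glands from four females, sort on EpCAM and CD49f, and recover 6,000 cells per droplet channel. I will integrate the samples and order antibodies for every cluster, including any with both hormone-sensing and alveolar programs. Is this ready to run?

My barcodes also stand for individuals that start out touching, and any that stay together will be recorded as one. Like the blip, they will look too large, and like the colony, they will have two identities. I could buy antibodies for a nonexistent cell. Unlike a colony, a sequenced droplet cannot be dispersed, so the analysis needs another step.

Epithelial doublet estimates can approach 30% despite sorting, probably through surviving junctions, which the loading table ignores. Before integration, I will cluster each sample, set proliferating cells aside to keep, and treat mixed clusters as suspects. I will average the parents' mean normalized profiles and look for a correlation of at least 0.99, above either parent's. A matching cluster comes off my list if it also has raised UMI and gene counts, no unique markers and concentrated DoubletFinder calls.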